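**Scoring suppressors**

When CX-5461 fails to raise the stress protein p53 in glutamine-starved cancer cells, it is tempting to declare the pathway broken. But the customary dose comes from well-fed cells, and about tenfold more can bring the response back. The reason for the resistance is unknown.

In malaria parasites, the drug KAE609 allows detergent to release the cytosol. A dose that frees the standard marker can leave another cytosolic protein in the pellet, where it passes for organellar. Nobody knows why proteins escape unequally.

Both mistakes come from letting the most responsive case decide how powerful a test needs to be.

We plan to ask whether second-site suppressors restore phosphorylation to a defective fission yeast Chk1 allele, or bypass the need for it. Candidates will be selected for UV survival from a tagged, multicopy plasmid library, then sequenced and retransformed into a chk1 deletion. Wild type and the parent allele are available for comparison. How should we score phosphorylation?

The handy method, a mobility shift in whole-cell extract, owes its reputation to wild type, our equivalent of the fed cells or the standard marker. A suppressor may restore enough phosphorylation for survival but too little to see, particularly in multicopy. We would mistake repair for bypass. Whereas those examples call for more drug, this one calls for enrichment and a specific antibody together. Never score a suppressor as unphosphorylated just because it fails to shift beside wild type.

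1. Prepare untreated and irradiated (100 J/m²) candidates, parent, wild type, S345A and vector.
2. Lyse cold with phosphatase inhibitors, and accept clear induced shifts as positive.
3. Immunoprecipitate the remainder, and the controls, from 10 mg of protein.
4. Blot equal portions for phospho-S345 and the tag, counting even a faint reproducible induced band.
5. Consider bypass of S345 phosphorylation only when that band is missing, recovery matches a responding wild type, and S345A and vector are blank.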